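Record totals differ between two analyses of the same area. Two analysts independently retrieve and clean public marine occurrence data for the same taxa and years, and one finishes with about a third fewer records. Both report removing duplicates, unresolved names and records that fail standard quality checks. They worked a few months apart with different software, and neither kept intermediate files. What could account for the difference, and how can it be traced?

The likeliest explanation is that the same description covers different cleaning rules, especially for duplicates. A gap of a third often comes from one step or one large dataset. I would consider these causes, in this order.

1. They defined duplicates differently. Matching on record identifiers removes few rows, whereas matching on species, date and rounded position collapses replicates, depth strata and size classes. The sign is similar coverage with fewer records per sampling event.
2. Their quality checks differed. Land masks, depth tolerances and uncertainty limits vary, and some software silently drops rows with missing values. Losses will cluster along coasts or among records with empty fields. Depth checks alone can open a large gap in shelf data, where bottom samples sit right at the cutoff. Deleting everything deeper than its bathymetry cell can remove about half of the records with a depth, while a coarse check against a shelf-break contour removes very few. This does not hold for every dataset, so run both on the larger file, count them separately and see whether the rejects match the missing records.
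3. They retrieved different records. Portals, boundaries, download limits and the treatment of absences can all differ. Look for missing datasets, spatial edges or suspiciously round totals.
4. They resolved names differently. One may have mapped synonyms to accepted names while the other discarded them or dropped genus-level records, so losses will concentrate in particular taxa.
5. The source changed. A large dataset may have been added, withdrawn or republished between downloads, which shows as a block present in only one result.

The quickest test needs only the two final files. Count records by source dataset, then by taxon and year, and see where the gap sits. Next, match on dataset and occurrenceID, or on catalogue number, date and position if identifiers changed, and inspect a few dozen unmatched records in each direction. What they share usually reveals the rule.

To confirm it, run both workflows on one fresh download, logging counts after every step. If the totals now agree, the original difference lay in retrieval or timing. A GBIF download DOI or a dated OBIS snapshot may recover the original input. If the scripts are gone too, apply the suspected rule to the larger file and see whether it reproduces the smaller.

Neither total is necessarily wrong. Agree on rules that suit the question, check whether the conclusions change, and archive the raw download with the script.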